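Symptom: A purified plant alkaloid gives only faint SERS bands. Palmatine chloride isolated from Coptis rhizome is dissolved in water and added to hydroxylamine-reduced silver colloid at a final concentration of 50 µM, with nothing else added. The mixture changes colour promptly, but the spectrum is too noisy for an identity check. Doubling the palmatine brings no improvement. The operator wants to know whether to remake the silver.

Remedy: Try less palmatine in fresh colloid before discarding anything. This cation is also the aggregating agent, so its dose determines which clusters form. Its relative berberine gives its best signal near 1 µM on such silver, severalfold less at 10-100 µM, and nothing detectable at 0.1 µM. Palmatine's optimum may differ and must be measured.

1. Prepare separate mixtures at 0.1, 1, 10 and 100 µM, and read each at the same age.
2. Integrate one resolved Raman band throughout.
3. Record extinction spectra and find the strongest aggregate band, which for berberine lies near 700 nm. Overdosed samples also change colour, so aggregation alone proves little.
4. Test intermediate concentrations around the best point. Differences of 5-10% may be ordinary scatter.
5. Confirm that several normalised bands follow the same curve, which argues against molecular reorientation.

Do not substitute a monolayer calculation, because uncertainty in particle number can span the entire peak. Excess cation may restabilise particles by reversing their charge, although that explanation is unconfirmed. Suspect the batch only if the whole series is weak.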